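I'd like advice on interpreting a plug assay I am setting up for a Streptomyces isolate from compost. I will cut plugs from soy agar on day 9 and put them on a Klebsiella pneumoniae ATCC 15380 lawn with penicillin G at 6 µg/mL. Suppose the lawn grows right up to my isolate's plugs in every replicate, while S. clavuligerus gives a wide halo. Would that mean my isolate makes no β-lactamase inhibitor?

The amount of penicillin in the plate can decide whether an inhibitor producer gives a zone. Clavulanic acid from S. clavuligerus shows at 6 µg/mL, whereas the activity of soy-grown S. pratensis shows mainly at 60. Your result would therefore leave open whether the compost isolate is inactive or behaves like S. pratensis. Neither the control halo nor more replicates would settle that.

Cut three plugs from one culture and distribute them among otherwise identical plates with 0, 6 and 60 µg/mL penicillin G. Make sure the highest dose still supports an even lawn and that sterile agar plugs clear nothing.

A halo that needs penicillin, even one seen only at 60, makes your isolate a candidate. Follow it up by checking that a methanol extract stops cell-free enzyme from hydrolyzing nitrocefin and that plain methanol does not. A halo without penicillin shows antibacterial activity, which could hide an inhibitor.

If all three plates are blank, write that no activity was detected from nine-day soy agar cultures, and try other ages and media next.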